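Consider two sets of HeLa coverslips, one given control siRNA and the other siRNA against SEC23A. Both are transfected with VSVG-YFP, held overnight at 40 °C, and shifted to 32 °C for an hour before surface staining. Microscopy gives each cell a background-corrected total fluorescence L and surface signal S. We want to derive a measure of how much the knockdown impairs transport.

In a simplified model, a cell exports a fixed fraction of its load until it reaches capacity C, so S/L = min(k, C/L). Knockdown lowers C, with SEC23B presumably supplying what remains. At small L, both conditions give k. Only at large L do they differ, so removing bright cells removes the evidence, and pooling dilutes it.

Therefore, keep bright cells and divide L into shared low, medium and high classes, starting with the control's top fifth as high. Report 100 × (1 − knockdown median S/L ÷ control median S/L) per class and replicate, making high the main comparison. Check the model by plotting S/L against L.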